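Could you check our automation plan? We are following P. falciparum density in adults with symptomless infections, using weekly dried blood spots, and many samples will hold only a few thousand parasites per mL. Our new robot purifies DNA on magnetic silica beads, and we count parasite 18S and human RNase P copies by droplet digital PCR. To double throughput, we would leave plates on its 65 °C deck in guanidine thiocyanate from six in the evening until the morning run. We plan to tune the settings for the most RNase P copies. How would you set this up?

Remove the overnight hold, and tune on 18S copies. Prolonged heating in that buffer can wipe out a faint parasite signal while raising human yield, so maximising RNase P could select your worst setting. Digital PCR cannot count templates lost beforehand, and normalising to the human gene would make infections appear to clear.

1. Program one hour of shaking at 65 °C, followed directly by binding, washing and elution. Keep queued spots dry, adding buffer only when their run can finish.
2. Establish a reference with at least three spots at about 2,000 parasites/mL, each measured in duplicate.
3. Test each proposed setting on matching spots. With volumes held equal, relative recovery is the new 18S concentration divided by the reference concentration. Reject settings that lower it, even if RNase P rises.
4. Put a weak parasite spot and a blank on every plate. A failed positive invalidates that plate's negatives.

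The loss is documented only narrowly, with cultured parasites, so confirm performance on your beads with some participant samples before starting the series.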